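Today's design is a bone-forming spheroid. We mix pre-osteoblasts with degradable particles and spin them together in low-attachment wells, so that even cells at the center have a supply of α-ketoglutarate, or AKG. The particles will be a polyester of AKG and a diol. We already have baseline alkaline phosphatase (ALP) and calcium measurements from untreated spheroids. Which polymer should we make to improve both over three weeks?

Most people would pick hydrophobic 1,10-decanediol to make the supply last, forgetting that every AKG arrives with one diol molecule. Pre-osteoblasts engulf these particles, and the diol can reverse their effect. Decanediol particles suppress differentiation and amplify inflammation in stimulated macrophages. Particles made with 1,8-octanediol promote differentiation and barely affect that inflammation.

So choose for what your cells tolerate. Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours, without catalyst. Precipitate from dichloromethane into methanol, then emulsify by probe sonication, because smaller particles work better at lower doses. Building in some polyethylene glycol helps further, although it won't rescue decanediol.

Now titrate the finished particles in your spheroids. A harmless result with free diol is insufficient, possibly because uptake concentrates it inside cells. Demand more ALP and mineral than you get with no treatment, diol alone or size-matched PLGA particles, and check macrophages with and without lipopolysaccharide. The evidence covers just two diols in limited culture work, so those controls matter.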